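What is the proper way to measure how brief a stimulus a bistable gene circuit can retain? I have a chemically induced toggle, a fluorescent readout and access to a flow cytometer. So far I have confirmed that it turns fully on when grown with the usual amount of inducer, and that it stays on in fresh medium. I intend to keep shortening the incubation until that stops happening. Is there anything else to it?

Your "usual amount" was validated by growing cells in it continuously. That shows it is sufficient given plenty of time, but says little about how fast it flips the switch. More inducer probably disables the repressor sooner and more completely, and five times as much can turn a requirement of hours into roughly half an hour. Neither the mechanism nor the generality of that gain is well established, so find out for your circuit as follows.

1. Lay out a grid of doses and times. Use your usual amount and 2.5, 5 and 10 times that, with pulses of 15, 30 and 60 minutes and one length you know succeeds. This is the step that matters most, and merely doubling the dose may reveal nothing. Confirm that the cells still grow normally.
2. End each pulse with two washes, then allow several doublings in plain medium.
3. Give the same pulses to a construct missing the feedback repressor. It cannot remember, so if it stays bright, suspect carried-over inducer or long-lived reporter.
4. Draw your gate using cells that never saw inducer, and record the percentage above it. Switched cells may be only a third or a quarter as bright as continuously induced ones, so average brightness will mislead you.
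5. Decide what percentage you need, and read off the briefest pulse achieving it at each dose. Expand the grid until extra inducer is useless or harmful, then fill in around the transition. The response may top out with many cells still off.
6. Track the switched cultures under the conditions you will really use, since the signal can last longer with regular subculturing.

Quote the pulse length alongside its dose, the percentage switched and the delay since washing. If the circuit is meant to detect something dilute, use the timing at that dilute level, however quickly it responds to a strong dose.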